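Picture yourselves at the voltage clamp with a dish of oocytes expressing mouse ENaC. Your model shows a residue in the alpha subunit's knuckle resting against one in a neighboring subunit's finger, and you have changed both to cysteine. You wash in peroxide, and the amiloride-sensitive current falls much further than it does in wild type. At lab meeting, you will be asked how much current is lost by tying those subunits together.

Repeat the experiment on fresh oocytes with 1 µM copper sulfate for about 40 seconds, and include both single mutants along with wild type. Then wash, and give 10 mM DTT for a minute. You want a drop that only the double mutant shows, that stays through the wash, and that DTT undoes.

Why go to this trouble? A cysteine needs no partner to react with peroxide. At a susceptible position, that alone can remove a sizable share of the current, and DTT won't bring it back. Wild type has neither of your cysteines, so it can't warn you, and you end up blaming the tether for too much. A short copper pulse can make the link without that damage.

So run your singles through peroxide and DTT as well, and quote the oxidant that leaves the controls quietest. If copper leaves them unchanged, the double mutant's fractional loss is your whole-cell answer. Do start with wild type, though. This recipe has support from only one pair, and such doses reportedly inhibit human ENaC.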